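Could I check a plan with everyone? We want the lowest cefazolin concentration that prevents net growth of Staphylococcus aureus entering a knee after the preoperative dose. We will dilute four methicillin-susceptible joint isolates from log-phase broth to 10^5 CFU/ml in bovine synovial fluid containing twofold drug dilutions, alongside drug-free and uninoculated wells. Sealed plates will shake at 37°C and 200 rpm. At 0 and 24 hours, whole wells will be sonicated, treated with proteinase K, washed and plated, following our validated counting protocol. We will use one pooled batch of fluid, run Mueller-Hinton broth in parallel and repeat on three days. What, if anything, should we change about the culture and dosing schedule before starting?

The situation being modeled is a small number of bacteria arriving in fluid that already contains cefazolin. Adding log-phase cells to premixed drug reproduces that order. My main question is whether they could form protective clumps before the drug acts, since S. aureus binds fibrinogen and other proteins in synovial fluid.

At 100,000 cells per millilitre, neighbors are about 200 micrometres apart. For micrometre-sized cells, diffusion alone would take days or longer to bring a given cell to a partner. Shaking helps, but with shear around 100 per second, I still estimate many hours to a day per collision, and a sizable aggregate requires many collisions. Cefazolin should engage its targets within minutes and halt growth within an hour or two. At inhibitory concentrations, the drug should win comfortably.

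Clumps may well develop in wells where bacteria multiply, but those wells are already failing the endpoint. Your validated whole-well dispersal should prevent clumping from masquerading as killing. Growing aggregates before adding drug would answer a different question, closer to established infection.

Drug loss also looks minor. This inoculum should supply little beta-lactamase, and modest chemical decay over a day should matter less than one twofold dilution. Patients clear cefazolin with a half-life near two hours, but you want a threshold concentration, so a single starting exposure is appropriate. Protein binding is part of what the fluid comparison measures, although the resulting number will belong to this bovine pool. Sealing limits evaporation, and the organism can grow with little oxygen.

The remaining way to be misled is for the fluid itself to prevent growth, making every concentration look effective. Your drug-free counts at both times will reveal that.

I would start with the culture and dosing schedule unchanged, taking the lowest concentration whose 24-hour count does not exceed its starting count. Just confirm that each isolate grows in the drug-free fluid before assigning its threshold. I am fairly confident this will answer your question to within about one dilution.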